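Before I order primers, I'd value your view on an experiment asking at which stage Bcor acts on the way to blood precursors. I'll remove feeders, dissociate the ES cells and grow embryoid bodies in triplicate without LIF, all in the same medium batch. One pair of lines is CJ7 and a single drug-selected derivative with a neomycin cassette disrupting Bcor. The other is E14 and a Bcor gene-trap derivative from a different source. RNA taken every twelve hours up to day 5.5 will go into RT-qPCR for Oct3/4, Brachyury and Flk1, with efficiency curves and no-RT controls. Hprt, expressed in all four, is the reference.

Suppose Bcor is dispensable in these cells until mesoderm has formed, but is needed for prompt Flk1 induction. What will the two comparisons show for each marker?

Embryoid body time courses were developed with pluripotent mouse ES cells, and comparing them silently assumes that the lines start undifferentiated and share the same underlying pace. CJ7 and E14 are suitable material but need not keep time with each other, so each mutant belongs beside its own parent. Disrupting Bcor also assumes that no intact copy compensates. Bcor is X-linked and both lines are male, so one insertion affects the only copy.

The less certain property is equivalence after cloning. A selected clone can acquire chromosomal or epigenetic changes that shift differentiation by half a day or more, which would matter in a single pair. Here, however, a false result would require two independently derived mutants, with different insertions and backgrounds, to acquire similar defects. Those defects would also have to delay Flk1 while sparing the earlier markers. Modest clonal offsets are plausible, but that coincidence is unlikely. Restoring Bcor would strengthen the attribution without being necessary to make the prediction.

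Under the stated supposition, both comparisons should show the same pattern. Oct3/4 should decline on essentially the same schedule in mutant and parent. Brachyury should rise on time, peaking at roughly days 3 to 4, although its decline could be slower if cells linger as early mesoderm. Flk1 should rise in the parents at roughly days 3.5 to 4.5, but later in both mutants, giving lower levels at those times and possibly some catching up by day 5.5. The size of the lag may differ between pairs. The primers can be ordered as planned.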